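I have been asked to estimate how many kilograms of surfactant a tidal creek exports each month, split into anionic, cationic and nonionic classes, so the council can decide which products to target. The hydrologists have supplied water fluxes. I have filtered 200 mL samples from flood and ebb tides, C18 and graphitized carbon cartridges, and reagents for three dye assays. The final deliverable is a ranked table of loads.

Each load is concentration multiplied by water flux, so any bias between classes goes straight into my ranking. The decision that matters most is what I do with the eluates. C18 mainly recovers anionics, carbon mainly recovers cationics, and both recover nonionics. Pooling would reunite classes that interfere. Anionics can hide most or all of the cationic signal, and a severalfold cationic excess can roughly triple a cobalt thiocyanate reading of nonionics. I could end up telling the council that cationics are absent when they are merely masked.

I will therefore work as follows.

1. I will pass each sample through C18, collect the flow-through, and load that onto carbon.
2. I will elute each cartridge into its own vial with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured 4 mL of ultrapure water.
3. Since separation is incomplete, I will assay both extracts for everything, taking 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Each cartridge gets procedural blanks.
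4. I will calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards.
5. I will obtain each seawater concentration as (C₁V₁ + C₂V₂)/200 mL, using the redissolved volumes. Then I will multiply by the matching water volumes and subtract flood import from ebb export.

Before ranking, I will spike replicate extracts with cationic standard, since poor recovery suggests remaining masking. I will also flag nonionic values wherever the same extract holds comparable cationics.

More than half the cationics may go unrecovered, but that expectation rests on few compounds and cannot serve as a correction factor. I will carry a mixed standard in salt water through everything, report my recoveries, and label the cationic load a likely underestimate.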